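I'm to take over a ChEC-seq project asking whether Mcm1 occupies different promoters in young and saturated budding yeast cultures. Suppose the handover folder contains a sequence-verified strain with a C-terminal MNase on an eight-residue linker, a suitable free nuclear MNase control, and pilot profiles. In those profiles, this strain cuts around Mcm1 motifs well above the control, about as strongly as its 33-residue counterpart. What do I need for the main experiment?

I can use the strain I've been given. A short linker is a concern when nobody knows whether that particular fusion cuts, since shortening can leave some factors without detectable cleavage. For an untested fusion I would keep 33 residues or compare it on a gel with the long version and free MNase. Here the pilot has already made that comparison by sequencing, so a gel would add nothing and there is no reason to retag.

That leaves the ordinary work. I'll permeabilise tagged and control cells from each culture stage with 0.1% digitonin for 5 minutes at 30°C, then add calcium chloride to 2 mM. I'll stop aliquots over a short time course, including 30–40 seconds for strong sites, and sequence the small fragments.

For each library, I'll multiply the end counts at every base by genome size divided by mapped fragments, then subtract the matching normalised control. After that I can compare signal at Mcm1 motifs between the two stages. I'll start cultures of the eight-residue strain and the control this week.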